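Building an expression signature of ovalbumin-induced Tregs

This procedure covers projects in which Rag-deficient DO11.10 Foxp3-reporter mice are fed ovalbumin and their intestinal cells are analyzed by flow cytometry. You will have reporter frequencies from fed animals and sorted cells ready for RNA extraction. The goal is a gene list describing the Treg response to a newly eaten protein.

1. Profile ovalbumin-free littermates for each tissue and diet before sequencing. Their gut Foxp3+ percentage can exceed wild type despite essentially no thymic and scarce splenic Tregs, so your sort may contain many preexisting cells. Experience elsewhere is mixed, which makes checking our colony essential.

2. Compare chow with purified casein diet from before weaning. Purified food shrinks this background but does not erase it.

3. Confirm that background cells express the transgenic receptor, are absent from the thymus and respond to diet, so that you do not discard them as artifacts.

4. Record absolute counts, because high percentages can conceal low yields.

5. Never assign origin by Helios, Neuropilin-1 or demethylation, since background cells can appear thymic. CD101 only adds support.

6. To obtain newly converted cells, deplete Tregs using a Foxp3-driven diphtheria toxin receptor, verify depletion and then feed. Include depleted, unfed controls, because background may return, and sequence background Tregs separately for comparison.

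7. Demonstrate protection by antigen challenge before calling the list a tolerance signature, because Treg presence does not guarantee it.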